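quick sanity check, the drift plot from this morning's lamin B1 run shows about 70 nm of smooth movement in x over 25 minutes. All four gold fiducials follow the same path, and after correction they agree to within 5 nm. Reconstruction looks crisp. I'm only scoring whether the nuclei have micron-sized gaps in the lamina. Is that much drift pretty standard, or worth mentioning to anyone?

That's pretty standard, and there's no need to flag it. A smooth 70 nm over 25 minutes is about 3 nm per minute, which is typical of a stage and sample settling thermally.

Four fiducials following the same path tell you that the sample moved as a whole, and agreement within 5 nm shows that the correction worked. Even uncorrected, the drift would be less than a tenth of the width of a one micron gap, so it wouldn't create or hide the features you're scoring. Go ahead with the corrected reconstruction, and save the drift plot with the data. For the methods, it's enough to say that drift was corrected using gold fiducials, with residual disagreement within 5 nm.

I'd only tell whoever looks after the microscope if later runs show sudden jumps, oscillations, loss of focus or drift that is consistently several times larger than usual. If a single fiducial wanders off by itself, it's usually just loose and can be left out of the correction. Should you ever want less drift for finer measurements, letting the mounted sample settle on the stage for 15 to 30 minutes usually helps, but you don't need to change anything for this experiment.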